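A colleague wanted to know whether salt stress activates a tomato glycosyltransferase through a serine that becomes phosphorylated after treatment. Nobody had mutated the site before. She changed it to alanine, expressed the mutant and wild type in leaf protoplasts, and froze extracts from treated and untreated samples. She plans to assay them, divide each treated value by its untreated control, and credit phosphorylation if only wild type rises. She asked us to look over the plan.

The plan cannot distinguish an enzyme that has lost its regulation from one that no longer works, because both give a ratio near one. Alanine's resemblance to serine offers no guarantee. At Ser-505 of phospholipase D1, alanine reportedly abolishes basal activity, whereas glutamine prevents phosphorylation and preserves activity, making S505Q the informative mutant. That evidence is thin and concerns one site, so she needs to test her own.

She should build the glutamine version and assay both mutants, wild type and empty vector without salt, at matched expression. For each mutant, the retained fraction is (mutant − vector)/(wild type − vector). The subtraction stops the protoplasts' own enzyme from making a dead construct look active.

Before examining salt responses, she should choose a substitution whose fraction is near one within replicate variation. Alanine may well qualify. If neither does, these mutants cannot isolate phosphorylation's role.

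She can then compare treated and untreated samples, reporting absolute activities beside the ratios. A normal baseline with a lost rise supports her idea, provided the kinase still activates and the mutant's phosphorylation falls.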